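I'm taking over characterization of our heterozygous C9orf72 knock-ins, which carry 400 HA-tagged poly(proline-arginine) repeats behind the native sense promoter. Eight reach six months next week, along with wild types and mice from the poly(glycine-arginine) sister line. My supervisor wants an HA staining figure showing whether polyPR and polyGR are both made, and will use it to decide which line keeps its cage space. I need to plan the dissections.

I can't let that figure decide alone. PolyGR stains well for HA, but this polyPR design can look blank with both HA and PR antibodies despite expressing the protein and losing roughly a fifth of its lumbar motor neurons by a year.

So I'll halve each brain before fixing anything. One half gets homogenized in RIPA with 2% SDS and inhibitors, sonicated, and spun for 20 minutes at 13,000g at room temperature. I'll measure the supernatant by Meso Scale Discovery sandwich immunoassay, with PR32B3 as both capture and detection antibody at 2 µg/ml. Wild type gives my baseline, and polyGR checks cross-reaction.

The other half gets anti-HA 3F10 and PR32B3, each at 1:100, beside wild-type and polyGR sections and known polyPR aggregates if I can borrow some. Any failed positive control gets sorted out first.

Positive lysate with blank sections would show that staining misses the protein, without telling me why. In that case I'll write "expressed, localization unknown" and recommend keeping the cages.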